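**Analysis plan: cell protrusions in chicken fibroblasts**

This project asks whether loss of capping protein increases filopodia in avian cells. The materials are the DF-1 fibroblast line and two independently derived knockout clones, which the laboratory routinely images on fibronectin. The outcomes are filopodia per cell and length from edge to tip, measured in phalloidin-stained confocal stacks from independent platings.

**Design.** Every line will be plated sparsely on plain glass, poly-L-lysine and fibronectin. The routine coating alone could yield a false negative, because firmly anchored knockout fibroblasts can accumulate stress fibers and adhesions without displaying extra filopodia. Whether chicken cells behave this way is uncertain, and this design will test it.

**Acquisition.** Serum will be constant. A pilot will identify the earliest fixation time with all lines attached and stable parental spreading. Gently fixed cells will be scored in unsaturated projections.

**Primary analysis.** For each clone and surface, we will calculate D = knockout mean − parental mean. We will then estimate D(glass) − D(fibronectin) and D(poly-L-lysine) − D(fibronectin), using platings as replicates. The expected effect size is unknown, so the pilot will also guide replication.

**Interpretation.** A positive D found only on weakly adhesive surfaces will indicate masking, particularly if vinculin reveals enlarged knockout adhesions on fibronectin. Time-lapse recordings must confirm outward growth. A negative conclusion will require all three surfaces, and every claim will specify its substrate.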